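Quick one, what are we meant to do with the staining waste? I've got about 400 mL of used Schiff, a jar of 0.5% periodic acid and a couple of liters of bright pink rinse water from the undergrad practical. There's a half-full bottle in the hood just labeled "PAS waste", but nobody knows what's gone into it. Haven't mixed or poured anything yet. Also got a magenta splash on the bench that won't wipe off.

Keep all three separate and send them through your chemical waste collection. Don't add anything to the "PAS waste" bottle. Leave it capped in a tray in the hood, mark it "unknown contents, possibly PAS reagents", and ask your safety office to collect it. If it's bulging or crusted, don't handle it, and call them today.

Put the Schiff in a glass or HDPE bottle with some headspace, working in the hood with gloves, goggles and a lab coat. It's acidic, gives off sulfur dioxide and contains basic fuchsin or pararosaniline, which is handled as a carcinogen. The periodic acid can stay in its jar if the lid seals, in a separate tray, because it's an oxidizer and reacts with the sulfite in Schiff. Label both with full chemical names, approximate concentrations, volume, date and your name.

Collect the pink rinse water in a carboy labeled "water with dilute Schiff reagent (basic fuchsin, sulfite, acid)". A little dye makes a lot of color, and some sites allow dilute rinses down the drain, but get your safety office's approval first. Ask about future practicals too, as you may only need to collect the first rinse.

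For the bench, use detergent and water, then lay a paper towel wetted with 70% ethanol on the mark for a few minutes. If it persists, try acid alcohol (1% HCl in 70% ethanol), testing a hidden spot first, and rinse well. Bag the wipes as solid chemical waste. Dilute bleach usually shifts what's left, but only use it once the area is thoroughly rinsed, and keep it away from the waste and used wipes, since it releases chlorine with acid. Any faint shadow after that is cosmetic, and staining over lined trays will spare the bench next time.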